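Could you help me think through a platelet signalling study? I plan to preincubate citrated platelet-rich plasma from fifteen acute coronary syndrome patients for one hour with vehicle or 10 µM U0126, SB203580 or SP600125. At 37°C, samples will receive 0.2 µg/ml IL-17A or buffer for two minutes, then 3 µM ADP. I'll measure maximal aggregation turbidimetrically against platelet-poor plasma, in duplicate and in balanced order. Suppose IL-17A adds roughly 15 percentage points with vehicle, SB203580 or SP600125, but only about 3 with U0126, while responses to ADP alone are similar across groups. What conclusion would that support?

Let's draw four pairs of bars, ADP with and without IL-17A under each pretreatment. The quantity we care about is the gap within each pair: about 15 points in three pairs and 3 with U0126, a loss of roughly 80%.

First, could the inhibitors themselves aggregate resting platelets during that hour? We would need enough clumping to shift the baseline or deplete responsive platelets, specifically with U0126. These compounds are not platelet agonists at this concentration, and unstirred plasma gives little opportunity for aggregation. Substantial preactivation should also alter the response to ADP alone, which is similar across groups. Since each inhibitor is present on both sides of its comparison, we can set this aside.

Second, could U0126 simply make platelets unresponsive? The preserved ADP response argues against that too. And because all groups start from a similar level, the 15-point rise with vehicle shows that there was room for an increase. Each patient supplies their own comparison, so background antiplatelet treatment is shared across conditions.

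Third, how far do we trust the drug labels? Plasma proteins bind these compounds, so 10 µM added need not mean full inhibition. That matters mainly for the two negative results, where we have no evidence that the targets were blocked. An off-target action of U0126 is possible, but MEK inhibition is the likeliest explanation at this dose.

So we would conclude that IL-17A enhances ADP-induced aggregation in these patients' platelet-rich plasma, and that the enhancement is largely U0126-sensitive, supporting a role for MEK–ERK signalling. We would report the paired difference between the IL-17A increments, about 12 points, with its confidence interval. For p38 and JNK, we would say that their inhibitors had no detectable effect under these conditions. Phospho-ERK measurements and a second MEK inhibitor would strengthen the pathway assignment.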